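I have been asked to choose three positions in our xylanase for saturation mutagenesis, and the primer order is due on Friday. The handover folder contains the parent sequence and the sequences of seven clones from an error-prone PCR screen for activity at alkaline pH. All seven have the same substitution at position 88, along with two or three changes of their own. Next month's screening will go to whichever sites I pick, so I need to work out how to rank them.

A variant too scarce to show in the template's Sanger trace can fill most of a library before screening begins. Its descendants pick up different extra mutations, so my seven clones may simply have inherited a neutral change at 88. The parent sequence cannot tell me how common that change was.

Before ordering, I will sequence about four random, unscreened clones from the same library. If they carry it too, I will treat it as probable background and look among the other changes, testing each alone in a verified parent before committing primers.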